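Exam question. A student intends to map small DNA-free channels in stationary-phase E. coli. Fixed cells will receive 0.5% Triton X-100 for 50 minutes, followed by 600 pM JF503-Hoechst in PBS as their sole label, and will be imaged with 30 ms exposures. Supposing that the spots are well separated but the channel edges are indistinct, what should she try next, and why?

Model answer. The plan uses the simplest medium that lets the method work. However, what generates the blinks and what determines their brightness are separate questions. A solution can influence the second without being needed for the first, probably by altering conditions immediately around the fluorophore.

Here binding supplies the blinks, while PBS yields fewer photons than the probe can give. Since uncertainty scales roughly as 1/√N, positions spill into the empty channels, which may then be judged narrower than they are, or absent.

She should change to fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, titrated to pH 8.0 after adding MEA. Although no switching buffer is required, this mixture takes precision from about 18 to 12 nm. Binding times remain similar, so possible thiol-induced blinking is not a valid objection. Which ingredient helps is unknown, so she should use them all. She should record the same cells in both buffers at matched settings, with at least three intervening washes, and compare photon counts, unmerged precision and event durations.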